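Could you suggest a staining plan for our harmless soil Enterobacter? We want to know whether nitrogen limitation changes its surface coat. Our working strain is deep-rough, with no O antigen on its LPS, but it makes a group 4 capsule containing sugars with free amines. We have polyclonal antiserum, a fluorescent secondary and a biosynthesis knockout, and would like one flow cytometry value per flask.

Most people would wash and stain live cells to spare the epitopes from aldehyde, but that can badly underestimate a capsule like yours. It probably comes away during handling, so differences between flasks may reflect your pipetting. Fix before the first wash. The amines probably let formaldehyde link the chains to one another and to surface proteins, and polyclonal recognition can survive the reaction. Fixing only at the end cannot recover lost material.

1. Start each culture at OD600 0.05 and harvest at 0.5, provided both media support growth that far.
2. Spin once, gently. Do not rinse the pellet.
3. Suspend at 2 × 10^7 cells/mL in PBS containing 0.5% formalin, about 0.2% formaldehyde. Leave out Tris, glycine and BSA, which use up fixative.
4. Mix overnight at room temperature.
5. Wash, then add antiserum for one hour at 4°C. Try 1:500 through 1:10,000 and choose the clearest separation from the knockout.
6. Wash with PBS containing 1% BSA and add secondary for one hour on ice.
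7. Wash, post-fix in 4% formalin in PBS for 20 minutes on ice, and run the samples.
8. For each flask, subtract the secondary-only mean fluorescence from the stained mean.

Support for this comes from a single polymer, and the mechanism is inferred. Before comparing media, divide several independent cultures between live and fixed staining, with knockout and preimmune controls under each treatment. Adopt fixation if it gives stronger, more consistent specific staining while those controls remain negative. A reduced signal suggests epitope damage and calls for shorter fixation.

You can dot-blot the washes to look for shed capsule. Since polymer also occurs in the periplasm, confirm that fixed cells exclude an antibody to a periplasmic protein before calling the signal a surface measurement.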